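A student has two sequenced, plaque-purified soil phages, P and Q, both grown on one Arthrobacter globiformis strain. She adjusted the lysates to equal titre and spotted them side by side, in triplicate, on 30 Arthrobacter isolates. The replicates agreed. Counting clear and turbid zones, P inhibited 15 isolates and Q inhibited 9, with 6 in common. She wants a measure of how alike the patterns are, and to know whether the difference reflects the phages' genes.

A spot pattern arises in two stages. One bacterium builds the phage particles, and those particles then meet the receptors and defences of each test strain. Whether a zone appears therefore depends on the phage genotype, the producing strain, the test strain, the dose and the assay conditions.

First, work out which of these differ between the stocks. The panel, dose and conditions were matched, leaving genotype and producer. The producer matters when stocks come from different strains, since it can shift the range severalfold without a sequence change, possibly through DNA methylation. Here, one A. globiformis strain made both lysates. That factor is also fixed, so the ordinary comparison of genotypes holds.

Second, reduce each pattern to a set of inhibited isolates. Let a be the number inhibited by P, b the number inhibited by Q, and c the number inhibited by both. Leave out isolates that neither affects, because adding irrelevant bacteria to the panel should not make two phages look more alike.

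Third, ask what fraction of the positive results are matched by the other phage. There are a + b positives altogether, and each shared isolate contributes two of them. This gives the Dice similarity:

D = 2c/(a + b).

It equals zero when nothing is shared and one when the sets coincide.

Fourth, insert the counts. D = (2 × 6)/(15 + 9) = 0.50. P inhibits 50% of the panel and Q inhibits 30%. Nine isolates respond only to P and three only to Q, so Q's range is not simply a subset of P's.

The student can report these values, name the propagation strain and attribute the difference to phage genotype. As with any spot assay, the result describes inhibition. A claim that the phages replicate on a given isolate would require plating dilutions and finding individual plaques.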